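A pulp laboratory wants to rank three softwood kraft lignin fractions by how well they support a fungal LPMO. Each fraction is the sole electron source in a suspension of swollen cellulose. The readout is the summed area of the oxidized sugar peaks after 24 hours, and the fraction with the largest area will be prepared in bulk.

Wet each fraction only when you can add cellulose and enzyme with it. This rule follows from how a peak arises.

Oxidized sugar requires reduced enzyme, and reduction appears to depend on small phenolics that the solid does not readily replenish. Soaking and washing therefore leaves little activity. Keeping the liquid is no guarantee either, since a warm day with cellulose can depress yield for reasons still unknown.

Write the blank-corrected area as A = F × h, where F is the area from fresh assembly and h is the effect of prior handling. Comparing two fractions gives A₁/A₂ = (F₁/F₂) × (h₁/h₂). Slurries prepared the day before thus confound donor quality with handling, and equal waits need not affect different lignins equally. Simultaneous addition makes every h equal to one.

So store the weighed fractions dry, complete each tube equally quickly, and retain liquid and solids.

Support for the effect is limited and varies between laboratories. Measure h yourself as held area divided by fresh area, using replicates with matched reaction times, and allow a hold only if h is about one or higher.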